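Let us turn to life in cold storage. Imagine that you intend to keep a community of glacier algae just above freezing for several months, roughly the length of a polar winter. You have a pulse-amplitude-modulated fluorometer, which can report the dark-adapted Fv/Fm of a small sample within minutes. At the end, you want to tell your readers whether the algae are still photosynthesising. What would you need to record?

You need a rapid light curve. Fv/Fm describes only potential efficiency: Greenland's ice algae still read around 0.5 after five months at 4 °C, although photosystem II electron transport is undetectable. Why remains unsettled.

For other algae, start with the same test, fitting the range to fresh cells. Give at least five minutes of darkness, then nine 20-second steps spanning 0 to 3,480 µmol photons m⁻² s⁻¹. Multiply each step's yield, (Fm′ − F)/Fm′, by half its irradiance to get relative transport.

Reserve "active" for measurable transport. If you have only Fv/Fm, say that variable fluorescence persists.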